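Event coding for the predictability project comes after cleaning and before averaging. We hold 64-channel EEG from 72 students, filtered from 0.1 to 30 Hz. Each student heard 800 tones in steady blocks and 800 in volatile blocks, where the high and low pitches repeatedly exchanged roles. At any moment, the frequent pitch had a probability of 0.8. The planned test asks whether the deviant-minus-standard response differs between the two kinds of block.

1. Require just two identical predecessors in every block. Code a change after such a run as deviant and the run's third tone as standard. The customary five discards trials needed to average out the drift our filter leaves.
2. Estimate deviants per block type as N(pᵏq + qᵏp), for N tones, pitch probabilities p and q, and minimum run k. Expect about 130 with two and 50 with five. Confirm this in the logs, because the formula assumes independent tones.
3. Calculate each student's interaction error as σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), using single-trial noise σ and the four cell counts. Requiring five inflates it by about half, which can hide a block difference while the overall mismatch remains obvious.
4. Register two as primary and five as a sensitivity check, including central sites near 200 ms. Compare estimates and intervals, because support for two is narrow and does not show it is optimal.
5. Rerun with preceding run lengths matched between blocks, since repetition alone could mimic a context effect.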